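A test run under one condition favours whichever candidates that condition happens to suit.

Soil bacteria, for example, are often ranked for their output of iron-binding molecules while all are fed succinate. Strains differ in their best food, so one that produces abundantly on glucose can appear to make almost nothing.

A standard condition can also flatter. A drug embedded in an acid-resistant polymer may release well in standard simulated intestinal fluid, yet lose its advantage over plain crystals at slightly lower pH, probably because it crystallizes while trapped. Both rankings depend on the test liquid.

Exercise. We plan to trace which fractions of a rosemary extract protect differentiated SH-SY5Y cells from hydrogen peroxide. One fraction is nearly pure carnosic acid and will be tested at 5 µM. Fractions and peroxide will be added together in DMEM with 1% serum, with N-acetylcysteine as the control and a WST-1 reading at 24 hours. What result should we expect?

Solution. Chemically different fractions share one liquid, so those ill suited to it will score too low. The medium stands where the bacterial food and the intestinal fluid stood, and an active fraction could be thrown away.

Analogy cannot say which one, but carnosic acid is known to give little or no rescue in this medium, while protecting in Neurobasal without pretreatment. Nobody knows why. Expect that fraction to look inactive and N-acetylcysteine, which protects in either medium, to look reassuring.

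Prepare a second plate, changed a day beforehand to serum-free Neurobasal-A with 0.4% antioxidant-free B27. Adjust peroxide in each medium to give comparable injury, measure LDH as well as WST-1, and keep every fraction until both plates have been read.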